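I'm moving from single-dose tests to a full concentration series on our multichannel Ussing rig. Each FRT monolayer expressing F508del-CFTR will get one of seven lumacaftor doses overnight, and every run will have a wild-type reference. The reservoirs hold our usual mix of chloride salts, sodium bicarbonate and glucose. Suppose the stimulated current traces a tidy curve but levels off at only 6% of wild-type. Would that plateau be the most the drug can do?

It would only tell me the most it does in that solution. Reading over the ingredients, I see no phosphate. In FRT cells, leaving it out cuts lumacaftor-rescued current to something like a quarter to two-fifths of what I'd otherwise record. Extra doses won't expose the problem, because they all share the same bath. Nor should my reference cancel it, as wild-type current shows no detectable change.

So I need Krebs-Ringer made with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. I'll leave sodium on the apical side too, given that phosphate uptake coupled to sodium is probably involved.

To see how much this matters on our rig, I can put top-dose monolayers in neighboring chambers with and without those salts, keeping potassium, chloride and pH equal. If CFTRinh-172 blocks more stimulated current in the phosphate chambers, my readout depends on the buffer.

I won't multiply a low curve by three to repair it. I'll record the whole series with phosphate and quote the plateau together with the recipe.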